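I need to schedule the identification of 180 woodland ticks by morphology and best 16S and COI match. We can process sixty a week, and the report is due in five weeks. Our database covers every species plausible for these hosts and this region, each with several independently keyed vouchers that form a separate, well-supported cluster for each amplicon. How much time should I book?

Naming by best match makes me dependent on the labels behind the matches. That goes wrong when a record is misnamed, especially if the true species has no entry to compete with it. It is how *I. acuminatus* can become *I. ricinus*: its 16S perfectly matches the complete mitogenome JN248424.2, which bears the latter name.

For that to happen here, we would need a reference sitting outside its species, or a candidate left unrepresented. But all our candidates are covered, and independently identified specimens already cluster together over the very regions I'll sequence. These are the conditions in which a best match deserves trust.

I'll use the database as it stands, and book three weeks for the ticks and a fourth for routine repeats and writing.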